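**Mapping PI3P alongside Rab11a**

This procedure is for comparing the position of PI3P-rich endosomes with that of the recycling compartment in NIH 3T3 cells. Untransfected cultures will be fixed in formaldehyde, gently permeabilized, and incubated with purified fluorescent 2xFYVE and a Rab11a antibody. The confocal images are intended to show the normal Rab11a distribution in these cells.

Read the Rab11a pattern as unperturbed by the probe. Fibroblasts can lose their central recycling compartment when they express 2xFYVE while alive, but here it arrives after traffic has stopped.

1. Fix before adding the probe, so that endosome positions are already set.
2. Permeabilize gently to preserve lipids, then apply both reagents and wash.
3. Include the usual staining controls to establish background. Expression controls are unnecessary because nothing is expressed.
4. Collect stacks through the whole cell to capture signal under the nucleus, and report the Rab11a distribution as that of the untreated culture.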